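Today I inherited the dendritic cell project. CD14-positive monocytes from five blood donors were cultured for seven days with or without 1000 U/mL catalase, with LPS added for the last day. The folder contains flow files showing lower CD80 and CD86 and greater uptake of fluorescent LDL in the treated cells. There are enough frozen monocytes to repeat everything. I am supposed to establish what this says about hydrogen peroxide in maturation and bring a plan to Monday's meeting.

My first thought is that the cells lack an oxidant they need. But that assumes their production stays fixed for a week. With prolonged catalase, medium peroxide can drop by about a third while the intracellular signal climbs by half or more. I need to find out which direction matters.

1. I will verify scavenging in the supernatants using Amplex UltraRed with peroxidase.
2. I will stain cells from those same wells with CellROX. For each donor, my ratio is (treated median − treated unstained median)/(control median − control unstained median). A value above one would not mean the enzyme failed. I will sample on day one as well as day seven, since LDL uptake can shift early.
3. The deciding experiment crosses catalase or no catalase with vehicle, DPI or MitoQ, giving six conditions. I will titrate around 10 µM DPI and 20 nM MitoQ, accepting only doses that lower the signal and preserve viability. If CD86 recovers and LDL uptake falls back, extra intracellular oxidant is implicated. If the compounds copy or deepen catalase's effect, my first thought gains support. This step gets first claim on the frozen cells.
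4. To look for feedback, I will block LDL uptake with antibodies against LRP1 or the LDL receptor, then remeasure oxidants and CD80/CD86. Both arms need titration, because 10–15 µg/mL can depress those markers in controls.
5. I will try glutathione peroxidase as a second scavenger, allowing for a weaker effect. I will also include inactivated catalase and test the stock for endotoxin.

On Monday I should say that the evidence behind this expectation is thin and that compensation for lost peroxide is a hypothesis. CellROX is not specific for H₂O₂, and DPI also inhibits mitochondrial flavoproteins, so even a clear reversal will leave the species and its source open.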